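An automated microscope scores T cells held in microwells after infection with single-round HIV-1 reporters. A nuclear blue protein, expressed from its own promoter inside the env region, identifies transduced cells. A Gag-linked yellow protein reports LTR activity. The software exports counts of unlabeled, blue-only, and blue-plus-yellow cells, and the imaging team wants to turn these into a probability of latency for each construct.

Apparent latency equals blue-only cells divided by all blue cells. Yellow requires Tat for transcription and Rev for export, whereas blue requires neither. A cassette between the tat/rev coding exons can deplete both, inflating the ratio. Therefore, move it downstream of both second exons, sacrificing Nef.

With independent infections, an infected fraction f implies −ln(1 − f) proviruses per cell on average. Extra copies probably supply more Tat, lowering latency. Therefore, titrate and compare constructs at equal f.

Placement findings are mixed, so check spliced tat/rev RNA against the unmodified parent.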